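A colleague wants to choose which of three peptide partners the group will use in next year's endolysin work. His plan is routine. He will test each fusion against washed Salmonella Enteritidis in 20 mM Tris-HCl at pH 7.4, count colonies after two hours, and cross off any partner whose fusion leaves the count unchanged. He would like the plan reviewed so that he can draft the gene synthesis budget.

The budget will rest on which partners get crossed off, and this assay could cross off a good one. His buffer is known to hide the activity of one fusion, ENDO-1252/KL9P, against one Enteritidis strain. That protein kills in HEPES at pH 7.4 and in Tris at pH 8.0. His fusions may behave differently, but he should check before committing a year's work.

The main change I recommend is to run all three in 20 mM HEPES as well as 20 mM Tris-HCl, each at pH 7.4 and 8.0. He should use about a million CFU/mL and a common dose such as 20 µM, limiting salt from the stocks. The two-hour reading should become counts at 0, 3, 6 and 12 hours at 37°C. Every condition needs its own equal-volume storage buffer control for calculating log reductions, and should be excluded if that control dies too.

He can cross off fusions that remain negative throughout, noting the conditions. Any that kill in even one condition, across independent cultures, should stay in the budget and proceed to formulation testing.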